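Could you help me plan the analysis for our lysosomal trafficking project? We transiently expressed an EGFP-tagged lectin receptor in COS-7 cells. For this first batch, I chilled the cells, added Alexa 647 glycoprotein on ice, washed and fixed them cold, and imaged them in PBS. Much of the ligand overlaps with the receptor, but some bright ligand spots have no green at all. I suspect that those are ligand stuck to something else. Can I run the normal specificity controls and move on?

A hasty report would call those spots lysosomes containing invisible receptor, but your ligand has had no chance to reach a lysosome. Hidden GFP is a concern after warm uptake into acidic compartments, where it may stay dark even after fixation until cells are permeabilized at neutral pH. Your cells stayed cold, which blocks endocytosis. The ligand is outside in neutral buffer, and any receptor bound to it should fluoresce normally. Go ahead with the specificity controls.

First, inspect z-stacks to see whether the spots lie on cells or on the glass. Next, repeat the cold binding with untransfected cells and a cell-free coverslip, keeping the imaging settings fixed. Add excess unlabelled glycoprotein to another dish to test whether binding is saturable, and spin the labelled stock to remove aggregates.

Spots that disappear after spinning suggest aggregates. Binding that can be competed away on untransfected cells suggests an endogenous receptor. Once you have accounted for those, quantify background-subtracted ligand on GFP-positive membrane as your binding baseline.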